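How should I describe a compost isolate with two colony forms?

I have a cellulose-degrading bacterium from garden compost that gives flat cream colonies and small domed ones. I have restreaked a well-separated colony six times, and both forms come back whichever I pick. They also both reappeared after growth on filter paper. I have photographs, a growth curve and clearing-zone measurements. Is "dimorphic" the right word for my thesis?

Best answer: Not yet. Restreaking purifies only if a colony starts from one cell. Two organisms that cling together can found a single tidy colony round after round, and travel together onto filter paper too. Treat yours as a suspected mixture.

1. Run BOX-PCR on at least three independent cultures. Markedly different fingerprints suggest a mixture, while one variable band means little.
2. Break up a colony, which is the step that matters most. Suspend it in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. There is no established concentration, so try a dilute series beside a detergent-free control. Use a level that both forms survive, because killing one would look just like successful purification.
3. Plate dilutions and incubate for at least a week so that slow growers can appear. Pick several colonies of each form.
4. Regrow each line and check that it gives one morphology and a repeatable fingerprint.
5. Grow each line alone on filter paper, with uninoculated controls, and check that you recover only its own form. Keep any that cannot degrade cellulose, since they may be companions.
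6. Identify the lines by 16S rRNA sequencing, backed by housekeeping genes or MALDI-TOF. Compare their fingerprints as well, since two strains can share a species name.

If the lines breed true and differ genetically, describe two co-isolated strains and redo the growth curve and clearing zones for each. If they match genetically, and especially if well-dispersed cells still produce both forms, dimorphism becomes reasonable. Meanwhile, write "two colony types, purity unresolved".

Support for this treatment is limited and comes from root-nodule bacteria, with clumping the likely but untested explanation. Your detergent-free tube will help show whether deoxycholate adds anything for your isolate.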